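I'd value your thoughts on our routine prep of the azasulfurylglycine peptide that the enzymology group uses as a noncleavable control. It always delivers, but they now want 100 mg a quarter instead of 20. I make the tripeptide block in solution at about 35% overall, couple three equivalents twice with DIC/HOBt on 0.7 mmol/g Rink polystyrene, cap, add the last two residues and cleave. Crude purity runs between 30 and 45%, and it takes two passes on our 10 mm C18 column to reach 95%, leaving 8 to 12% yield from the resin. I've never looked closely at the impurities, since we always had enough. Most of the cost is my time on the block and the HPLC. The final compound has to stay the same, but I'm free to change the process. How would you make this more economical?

I'd spend one LC-MS run on the crude first, since better purity saves both block and HPLC time. Then compare small cleavages after the block coupling and each later step.

My main suspect is the unsubstituted azasulfurylglycine block, which can break apart on activation and attach only its N-terminal residue. Look for peptide missing the other two. If it's there, protect the sulfonyl-bound hydrazide nitrogen with Fmoc-OSu before freeing the acid, using Alloc on the N-terminus. Couple once for 18 hours with 1.25 equivalents each of block, DIC and HOBt, cap, remove Alloc with palladium and wash with diethyldithiocarbamate before elongating. Piperidine later restores the NH. Dropping from six equivalents should repay the extra steps.

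Capped starting peptide instead points to failed coupling, so try 0.3 mmol/g resin. Fragments appearing later call for shorter deprotections or cleavage. Trial changes at 10 µmol, including simply dropping the second coupling, which could halve block consumption.

Then make a year's block at once. A C18 flash cleanup should save one HPLC pass, and a 21 mm column takes about four times the load.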